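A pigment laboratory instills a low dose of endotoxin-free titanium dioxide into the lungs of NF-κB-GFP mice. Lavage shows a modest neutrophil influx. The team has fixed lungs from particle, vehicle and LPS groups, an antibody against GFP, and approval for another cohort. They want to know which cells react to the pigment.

**1. What should they expect from staining?**

Particle sections may look like vehicle in every cell type while LPS sections stain brightly. Mild activation probably falls below detection, and LPS proves only that strong activation is visible. Blank cells therefore remain candidates.

**2. Which measurement should decide?**

They should use qPCR of purified populations. At the whole-lung transcriptional peak, isolate type II cells, tissue leukocytes and neutrophil-free lavage macrophages, adding macrophages at 3 and 6 hours. Use at least four independent preparations per treatment. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the mean Ct of Actb and Hprt from each target Ct to get ΔCt, then subtract that population's time-matched vehicle ΔCt to get ΔΔCt. Induction is 2^(−ΔΔCt).

**3. Does a GFP-negative population count if several targets rise reproducibly?**

Yes, it is a responder, although attributing the response to NF-κB requires direct evidence such as DNA binding. Evidence on how often staining fails is thin, so comparing both readouts will show whether it does for this pigment.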